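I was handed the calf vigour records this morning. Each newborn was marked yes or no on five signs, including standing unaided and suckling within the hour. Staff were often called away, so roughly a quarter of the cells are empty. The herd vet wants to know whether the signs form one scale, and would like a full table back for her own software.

My instinct is to round each Rasch prediction to yes or no. But that turns a 70% chance into certainty. Refitting won't undo this, and the fit test could well reject a true model more often than not, however random the interruptions were.

I'll fit only the recorded signs by marginal maximum likelihood and report those difficulties. For her table, I'll calculate p = 1/(1 + exp(δ − θ)) from difficulty δ and vigour θ, entering yes when a uniform random number between zero and one falls below p. Calves with fewer than three recorded signs keep their observations and their blanks.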